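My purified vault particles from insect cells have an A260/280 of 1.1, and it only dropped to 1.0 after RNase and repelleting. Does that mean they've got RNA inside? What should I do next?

Not necessarily. Pure protein gives about 0.6, so 1.0 could mean a few percent nucleic acid by mass, but the ratio can't tell you what kind or where. Vaults also scatter strongly, inflating A260.

I'd suspect scattering plus some copurifying ribosomal material first, then host or baculovirus DNA, and only then enclosed RNA. Surviving RNase is weak evidence, because ribosomes protect their RNA and repellet with vaults, while vault shells open transiently.

First, scan from 240 to 400 nm. Absorbance above 320 nm indicates scattering, which you can extrapolate on a log-log plot and subtract. If the corrected ratio is near 0.6, there is little to chase.

Otherwise, digest 50 to 100 µg with proteinase K and SDS, extract with pH 8 phenol-chloroform and precipitate with glycogen. Run untreated, RNase-treated and DNase-treated portions on a gel with SYBR Gold. Include material from before your RNase step, where rRNA will be easier to recognise. Many small bands on SDS-PAGE would also point to ribosomes.

For either contaminant, treat with Benzonase (50 U/mL, 2 mM magnesium) plus RNase A/T1, clear at 20,000 g, and run a 20 to 60% sucrose gradient. Some cellular RNA may survive even this, so process an equal number of vault-free control cells identically and collect the same gradient positions, even if nothing is visible. If RNA still peaks with the major vault protein, clearly exceeds the matching control fractions, and becomes digestible after disrupting the shells, you have a good case for sequencing it. Include the control in the disruption test, which can also expose RNA in cellular complexes, and sequence it too so you can identify candidates by enrichment over it.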